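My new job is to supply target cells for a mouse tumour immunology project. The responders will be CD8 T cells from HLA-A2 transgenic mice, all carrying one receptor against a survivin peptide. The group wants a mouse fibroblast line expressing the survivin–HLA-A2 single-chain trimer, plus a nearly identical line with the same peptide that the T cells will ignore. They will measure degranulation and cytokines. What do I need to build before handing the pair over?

I could simply order K66A, since that is the conventional hotspot change. But it only silences many receptors, and I need it to silence this particular one. A hepatitis B-specific line responds to its trimer despite K66A. I have no information on how our receptor treats it, so I could end up handing over two stimulatory lines.

V152E is my better opening bet. It shuts off that hepatitis B line and also an unrelated HIV Gag-specific receptor. That is a narrow base, and it comes from trimers on CHO cells. My receptor and fibroblasts fall outside it, so the test has to use the group's own mouse cells.

I'll count to position 152 from the start of the mature heavy chain, ignoring the leader, peptide, linkers and β2-microglobulin. The change goes into the survivin construct, because I can only see recognition disappear where it existed to begin with.

Next I'll transfect the fibroblasts transiently with either wild type or mutant and stain for total surface HLA-A2. I need comparable levels before I believe a negative. Tethering the peptide doesn't guarantee equal expression, and a dim mutant might fail to stimulate merely because there is too little of it.

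Then I'll add the mouse T cells and measure CD107a, IFN-γ and TNF. Three hours works in the CHO system, so I'll start there, with wild type showing whether the assay works here. The mutant should look like untransfected fibroblasts. If it sits above them, I'll screen other helix substitutions. If it passes, I'll make stable clones and repeat the comparison.

My handover note should say “does not activate these T cells,” since I won't have measured binding. It should also warn against treating the mutant as inert when coexpressed with an agonist.

I'll order wild type and V152E now, and release the pair once the stable clones pass.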